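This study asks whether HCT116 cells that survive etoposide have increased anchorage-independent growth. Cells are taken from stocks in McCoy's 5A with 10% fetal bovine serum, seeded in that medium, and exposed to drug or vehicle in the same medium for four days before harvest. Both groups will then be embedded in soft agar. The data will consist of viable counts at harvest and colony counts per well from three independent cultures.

The primary comparison will be etoposide against vehicle. An extra parental control is warranted when cells spend the days before harvest in reduced serum, which can suppress colony formation even in agar containing full serum and so inflate an apparent gain. Here, maintenance, attachment, and treatment all take place in 10% serum. The vehicle group is already both the serum-matched control and the full-serum control, so two arms are sufficient.

The work will proceed as follows.

1. Untreated cells will be plated in a pilot to select a density and imaging settings that resolve individual colonies.
2. Paired flasks will share their seeding day, solvent concentration, and medium changes, and will be harvested identically into complete medium.
3. Each suspension will be counted three times. Large, granular survivors will be retained, because excluding them could remove cells that form colonies well.
4. Equal viable numbers will be plated in triplicate. Subject to the pilot, each well of a 96-well plate will receive 5,000 cells in 100 µL of 0.35% low-melting agarose over 50 µL of 1% agarose. Both layers will contain 10% serum.
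5. Colonies will be scored on day 14 using one size threshold for both arms.
6. Efficiency will be calculated as colonies divided by viable cells plated. Triplicates will be averaged, and vehicle efficiency will be subtracted from etoposide efficiency for each independent culture. We will report those differences, their mean, and its confidence interval.

Vehicle wells will be inspected first. If they are nearly empty, we will check viability, gel preparation, and the competence of our stock before interpreting the treatment. If they grow and survivors consistently exceed them, we will conclude that the surviving population has increased anchorage-independent growth under standard culture conditions.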